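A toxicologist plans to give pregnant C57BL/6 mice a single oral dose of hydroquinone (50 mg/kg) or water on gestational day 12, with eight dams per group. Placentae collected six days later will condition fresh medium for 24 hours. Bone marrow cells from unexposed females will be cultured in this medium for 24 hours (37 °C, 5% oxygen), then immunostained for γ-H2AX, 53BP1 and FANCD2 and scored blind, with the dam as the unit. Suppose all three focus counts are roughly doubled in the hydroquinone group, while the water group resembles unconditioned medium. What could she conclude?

A hydroquinone molecule swallowed on day 12 is absorbed quickly, conjugated and mostly excreted within a day. Direct carryover would require enough to survive six days, leave the placenta and remain active after dilution and a day in warm medium. The dose is roughly 450 µmol/kg, so micromolar activity in the medium would need something like a percent or more to persist in reactive form. Rapid clearance makes that implausible, and protein-bound residues have already reacted. What can persist is a changed placenta.

That placenta experiences interrupted blood flow, dissection and a day in culture, any of which could release stress signals. Control placentae undergo the same handling, however, and their medium leaves foci at baseline, so handling alone cannot explain the result.

The marrow cells then leave their niche and spend 24 hours at a near-physiological oxygen level, still bathed in the placental products when collected. Those products could stimulate division, and replicating cells carry more γ-H2AX and FANCD2 foci. Yet this would require roughly doubling the replicating fraction within a day in already proliferative marrow, and would less readily explain the matching rise in 53BP1. Damage or replication stress is the likelier reading.

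She could conclude that one maternal hydroquinone dose alters the placenta so that, six days later, it releases factors that induce a DNA damage response in unexposed marrow cells, consistent with double-strand breaks and replication stress. The result does not identify those factors or establish that fetal blood cells are damaged in vivo.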